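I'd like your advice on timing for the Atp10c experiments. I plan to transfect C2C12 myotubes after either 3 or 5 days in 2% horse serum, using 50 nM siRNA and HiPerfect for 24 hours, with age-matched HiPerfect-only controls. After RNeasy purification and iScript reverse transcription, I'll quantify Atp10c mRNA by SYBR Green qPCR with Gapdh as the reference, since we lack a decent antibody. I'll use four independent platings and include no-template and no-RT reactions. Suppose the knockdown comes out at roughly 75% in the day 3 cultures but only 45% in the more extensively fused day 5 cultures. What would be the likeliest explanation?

Think of what the siRNA meets in each dish. At day 3, the complexes settle on young, thin myotubes and cells that are still fusing. By day 5, more of the RNA you will harvest sits in large syncytia with more surrounding matrix, which generally take up lipid complexes and release their contents less effectively. The same dose must also serve more cytoplasm. Poorly loaded myotubes keep their Atp10c message, and the lysate averages them with the well-silenced cells.

The cells also experience a load of duplex RNA that your HiPerfect-only controls never see, so Gapdh could respond. However, going from 25% to 55% remaining is a 2.2-fold difference. Gapdh would have to shift by about 1.1 cycles in response to siRNA at one age relative to the other. That is a lot for this abundant transcript after a routine 24-hour transfection, and ordinary changes with differentiation cancel against your age-matched controls. Raw Gapdh Cq values at equal RNA input would reveal it, and a non-targeting siRNA would be a useful addition.

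Timing could contribute too. Uptake, endosomal escape and RISC loading use up part of the 24 hours, so the older myotubes may be harvested before reaching their lowest level. That is largely another consequence of slower delivery, and a 48-hour sample would show whether they catch up. Once the cells are in lysis buffer, the transcript levels are effectively fixed.

The likeliest explanation is simply less efficient siRNA delivery into the more mature, extensively fused myotubes. I'd transfect at day 3 and, if you need older myotubes, check that the knockdown persists to your assay day. Report it as mRNA knockdown, since the protein may fall more slowly.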